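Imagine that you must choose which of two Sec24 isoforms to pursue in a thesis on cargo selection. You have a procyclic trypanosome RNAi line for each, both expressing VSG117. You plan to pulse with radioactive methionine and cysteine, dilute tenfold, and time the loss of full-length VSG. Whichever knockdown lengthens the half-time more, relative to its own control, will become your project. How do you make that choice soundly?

Your choice rests on four half-times, and plain dilution compromises every one. For about the first half hour, labeled VSG in these lines goes up, hiding the loss you came to measure. Transport looks too slow, and you cannot assume that dividing by the control cancels the error. Cycloheximide, present from the first moment of the chase, reveals that loss and makes the curves fit for comparison. So give it to control and silenced cultures of both lines, check that early VSG totals across cells and medium don't climb, and choose your isoform from those half-times.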